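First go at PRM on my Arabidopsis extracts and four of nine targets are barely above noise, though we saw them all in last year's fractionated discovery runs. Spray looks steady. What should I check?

Most likely those four are simply too scarce to see well in unfractionated extract. Fractionation enriched them and removed much of the competing background. Look up their intensities in last year's data: if they were well below the five that work, abundance is your best explanation.

Rule out a method error first, because that's the cheapest fix. Confirm the precursor m/z, charge state and modifications against the discovery identifications, and run just those four unscheduled. Last year's retention times may not transfer, so you could be integrating noise while the real peaks elute outside the windows. Your five good peptides can help you predict where to look.

In that same run, give them more ions. On an Orbitrap, try 60,000 or 70,000 resolution, a maximum injection time of 120 to 250 ms, an AGC target around 2e5 and a 1.4 m/z isolation window, keeping at least eight points across each peak. About 1 µg is a sensible nanoflow load. Look for several coeluting fragments with ratios that match the library.

If they're still weak, compare the samples. Tissue, age and treatment can change expression considerably, and a milder extraction can leave membrane proteins behind. SDS extraction followed by SP3 or S-Trap cleanup helps with that. If any of last year's fractions survive, inject the relevant ones, since a clear signal shows that the method works.

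The most decisive test is to spike in heavy versions of the four. Strong heavies with weak endogenous peaks mean low abundance or poor recovery during extraction and digestion. Heavies that look good in solvent but poor in extract indicate matrix effects, while poor signal in both calls for collision energy tuning or different peptides. If you're tuning on a Q Exactive Plus, start at the minimum direct CE of 10, since the customary normalized setting (NCE 27) can overfragment short 2+ peptides ending in arginine.

If abundance is the limit, separate the digest into six to eight high pH reversed phase fractions and run only those containing your targets. For leaves, Rubisco depletion is another option, though check that your proteins aren't lost with it.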